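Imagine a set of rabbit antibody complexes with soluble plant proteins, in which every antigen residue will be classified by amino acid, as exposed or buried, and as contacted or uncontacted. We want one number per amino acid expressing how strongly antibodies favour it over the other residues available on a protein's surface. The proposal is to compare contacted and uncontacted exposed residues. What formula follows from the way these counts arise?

A contact arises in two stages. Folding places a residue on the surface, and an antibody then covers some of that surface. Let S denote exposure, C contact, N no contact and a the amino acid. Neglecting contacts with buried residues,

P(C | a) = P(S | a) × P(C | a, S).

Had we wanted to rank all residues by spatially summed propensities, we would keep buried residues in the background. Removing them lowers all-residue AUC, even with a separate exposure term. Our question, however, concerns choice among surface residues, which is the second factor alone.

Applying Bayes' rule within the surface gives

odds(C | a, S) / odds(C | S) = P(a | C, S) / P(a | N, S).

The right side is estimated by the amino acid's share of exposed contacts, f(a), divided by its share of exposed non-contacts, g(a). Thus log[f(a)/g(a)] is positive when its contact odds exceed those of the surface overall.

Adding buried residues to g would mix folding preferences into this estimate of antibody preference. We therefore calculate log[f(a)/g(a)] with the exposed background, as proposed.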